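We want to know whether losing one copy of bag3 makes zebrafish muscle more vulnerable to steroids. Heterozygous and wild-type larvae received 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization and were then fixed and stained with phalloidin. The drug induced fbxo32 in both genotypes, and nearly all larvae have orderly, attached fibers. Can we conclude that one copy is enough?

Consider how a detached fiber arises. It tears loose when its load exceeds its strength, so:

Detached fibers = number of fibers with strength below the peak load experienced.

Dexamethasone may lower strength, but larvae mostly lie still. If load stays below the strength of even weakened fibers, both genotypes score zero, however much they differ. Separating them therefore requires a load that weakened fibers sometimes fail and healthy fibers withstand.

Heat stimulates swimming, so end treatment with 1 hour at 39 °C. Larvae must be awake, since anesthesia removes the load. Include drug and vehicle groups of each genotype, with unheated counterparts at 28.5 °C. Then anesthetize, fix promptly, stain, and count detachments blind.

Excessive load would also erase differences. Pilot the duration until treated wild types show mild damage and vehicle controls almost none. Unequal load would distort them, so check that both genotypes swim similarly.

This mechanical explanation is inferred, and heat also stresses proteins directly. Report the result as susceptibility to detachment under heat challenge.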